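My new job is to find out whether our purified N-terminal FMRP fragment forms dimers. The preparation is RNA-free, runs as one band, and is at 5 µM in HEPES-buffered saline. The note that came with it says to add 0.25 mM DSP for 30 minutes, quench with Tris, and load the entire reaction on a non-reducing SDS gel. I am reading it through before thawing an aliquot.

FMRP makes me pause over the dose. In cells, ordinary DSP concentrations probably stitch its RNA-protein assemblies into networks that are lost when a mild lysate is spun, which is the reason to start near 10 µM there. My tube holds only purified protein, however, and everything goes on the gel. With no cellular assemblies and no clearing spin, that loss cannot occur. I will use 0.25 mM as written, an ordinary fiftyfold molar excess, and look for a dimer band that is absent without DSP and disappears with DTT.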